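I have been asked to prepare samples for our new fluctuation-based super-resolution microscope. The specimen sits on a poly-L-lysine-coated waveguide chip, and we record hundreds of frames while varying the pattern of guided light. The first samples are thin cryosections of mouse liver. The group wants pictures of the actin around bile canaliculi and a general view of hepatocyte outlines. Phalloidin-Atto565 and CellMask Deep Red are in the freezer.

The reconstruction is new, but this is still tissue on a waveguide. There, combining phalloidin with CellMask leaves dense bright spots that I could mistake for canaliculi. Phalloidin alone does not, and changing between Atto565 and Atto647N won't help, because the pairing is responsible.

I'll put adjacent sections on separate chips, one per stain, with no shared liquids. CellMask also binds the chip, so I'll bleach through the waveguide until the background levels off before recording membranes. The evidence is only qualitative, so I'll check for spots beside the actin section.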